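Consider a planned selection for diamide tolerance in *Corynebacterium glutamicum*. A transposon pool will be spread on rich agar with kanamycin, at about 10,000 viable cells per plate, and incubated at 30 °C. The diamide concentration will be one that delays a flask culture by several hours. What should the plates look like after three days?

A quantity measured in one setting is being asked to predict another. Predictions of this sort err toward their origin, because they treat its peculiarities as universal. CT software tuned to iodine, for example, overcorrects calcium for body size by assuming that calcium's signal shifts as much as iodine's.

The flask suggests that colonies will merely arrive late. Yet its recovery may depend on many cells depleting the diamide, something a dispersed inoculum probably cannot do. We should suspect that the plates will be blank, with any tolerant mutants missed.

This is what happens with a heat-shocked *Bacillus subtilis* library, where 2 mM delays broth growth but just 400 µM prevents colonies for 40 hours. Selection works around 200 µM, and satellites intrude at 100 µM. Those figures may not hold for *Corynebacterium*, so first plate the real inoculum at zero and at one fortieth, one twentieth, one tenth and one fifth of the flask dose. Then refine around whichever gives discrete colonies without satellites.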